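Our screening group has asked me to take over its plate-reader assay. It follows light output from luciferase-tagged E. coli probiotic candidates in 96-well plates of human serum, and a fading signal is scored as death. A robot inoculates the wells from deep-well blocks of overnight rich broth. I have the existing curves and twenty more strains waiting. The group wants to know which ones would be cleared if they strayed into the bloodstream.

A serum survival curve reflects how the cells were grown as well as which strain they are, whatever instrument records it. A strain that dies after LB can multiply after glucose minimal medium. Our robot has been sampling only the rich-broth state, and more wells won't reveal the other one.

My main change will be a second growth block containing M9 salts, 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. I'll add only what a strain requires, with no iron, yeast extract or casamino acids to hurry it along. Every strain, including those already screened and both sensitive and resistant controls, goes into LB and M9. The effect is too strain-specific for me to rescale old curves.

I'll wash the starters, dilute them 1:100 and grow them at 37°C for 16–24 hours, matching phase by growth curves. After two PBS washes, I'll adjust to roughly 10⁶ CFU/mL in PBS with calcium and magnesium, using separate density calibrations for each strain and medium. There must be no rich-broth recovery to brighten the signal.

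Each well gets 20 µL of cells and 180 µL of normal or heat-inactivated serum from one pool. Light also tracks metabolism, so I'll plate samples at zero, one and three hours and trust the reader only where it agrees with counts.

I'll compute F = CFU(t)/CFU(0) and disable any software ceiling at 100%, since F above one means growth. Complement's share is log₁₀(F inactivated/F normal). After repeats on separate days, I'll report every condition and score each strain by its highest survival in normal serum.

For conflicting calls, I'll request fresh feces from germ-free mice given that strain alone for five days, then suspend, slow-spin, wash and assay without culturing. I expect those cells to resemble the M9 ones, but support for that is narrow. Any growth will be a hazard flag rather than proof of disease.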